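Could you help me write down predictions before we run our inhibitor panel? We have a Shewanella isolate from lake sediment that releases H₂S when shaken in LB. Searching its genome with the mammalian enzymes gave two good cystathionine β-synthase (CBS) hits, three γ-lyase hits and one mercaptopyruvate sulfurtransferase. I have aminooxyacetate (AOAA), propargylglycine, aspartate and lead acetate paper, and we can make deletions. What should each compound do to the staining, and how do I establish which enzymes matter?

First, sort the hits into sulfide producers and sulfide consumers by their annotated reactions. Your two CBS hits may well be CysK and CysM, which combine sulfide with O-acetylserine to make cysteine. Staining reflects production minus consumption, so simply matching each inhibitor to its nominal target can give you the wrong direction.

Next, list what each compound can inhibit on both sides. AOAA attacks pyridoxal phosphate, which cysteine synthases also need. If those are your hits and a γ-lyase keeps supplying sulfide, predict darker strips with AOAA. Neither LB nor a low dose is a reason to predict no change. Propargylglycine should lighten strips sharply if γ-lyases dominate, while aspartate should do little if the sulfurtransferase is minor.

Then test those predictions.

1. Grow untreated cultures alongside cultures with 50 μM AOAA, 7.5 mM propargylglycine or 3 mM aspartate.
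2. Hang 2% lead acetate strips above them for about 20 hours and normalize to cell density. Keep the control stain well short of black, or you will miss an increase.
3. Quantify by methylene blue and titrate any compound that has an effect. Higher AOAA doses may also inhibit γ-lyases.
4. Delete and complement the candidates, including cysK. A rise with both AOAA and deletion points to a sink. If CysK is the target, AOAA should add little in that mutant.
5. Retest minor candidates with 10 mM cysteine in a strain lacking the main producer, where small contributions are easier to see.

The AOAA rise is known from one species, S. oneidensis, and CysK inhibition is inferred from genetics, so measure the effect in your own isolate. If a hit proves to be a true sulfide-producing CBS, AOAA could lower staining. Anaerobic sulfite or thiosulfate respiration uses separate reductases and would need its own experiment.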